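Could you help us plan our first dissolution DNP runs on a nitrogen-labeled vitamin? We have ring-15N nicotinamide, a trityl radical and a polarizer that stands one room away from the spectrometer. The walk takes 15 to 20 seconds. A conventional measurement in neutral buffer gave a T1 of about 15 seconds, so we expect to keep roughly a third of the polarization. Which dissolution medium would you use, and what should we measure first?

A dissolution spectrum records whatever polarization remains after the liquid has traveled through the weak field between two magnets. Your T1 describes only the destination. On the way, neutral nicotinamide relaxes with an estimated T1 of a few seconds, so exp(−t/T1) leaves almost nothing.

Make the journey strongly alkaline. Dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. First measure the pH of the collected liquid, which should be 12–13. Do not settle for pH 8 on the grounds that the ring pKa is 3.35, since the lifetime goes on lengthening well beyond that.

You need neither a protective additive nor a portable magnet. Skip D2O too, as it cannot save a neutral sample and can reduce both T1 and polarization in base. Leave NaOH out of the stock, where it would cause hydrolysis, and look near 300 ppm without neutralizing.

This behavior has not been consistent across laboratories, so confirm it with neutral and alkaline shots at equal transfer times.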